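A detector that responds to only some versions of its target gives an incomplete total, however often the measurement is repeated.

Neuroscientists often count astrocytes by staining for the protein S100B. In lateral parts of the tract joining a mouse's brain hemispheres, many astrocytes don't carry it. Scoring more sections merely makes the low count more precise.

Chemists time the relaxation of excited molecules by ionising them with a flash. A lingering state can go unrecorded, perhaps because ionising it takes more energy than the flash provides. If so, closer time points cannot recover the missing step.

**Exercise**

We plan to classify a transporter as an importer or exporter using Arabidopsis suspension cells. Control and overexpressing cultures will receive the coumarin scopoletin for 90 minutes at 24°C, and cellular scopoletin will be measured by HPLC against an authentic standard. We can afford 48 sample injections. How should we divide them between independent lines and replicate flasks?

**Solution**

Ask first what each injection counts. The scopoletin peak is as selective as the stain or the flash, and any scopoletin that the cells join to sugar will be left out, like the unstained astrocytes or the unrecorded state. Here, however, the hidden form can be converted back into the visible one.

In tobacco cells fed the related fraxetin, an exporter can increase the free compound inside while draining a much larger conjugate pool. Independent lines then agree on the wrong direction. For Arabidopsis and scopoletin this is only a suspicion, so begin by comparing fed and unfed controls by LC-MS, looking for gains of 162.053 Da per hexose.

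If conjugation is appreciable, allow four injections per flask: cells and medium, each before and after verified complete β-glucosidase hydrolysis. That buys twelve flasks, enough for a control and three lines in triplicate. Match density and induction, check recovery, and compare the fraction of total moles retained in cells. Lower retention with more in the medium supports export.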